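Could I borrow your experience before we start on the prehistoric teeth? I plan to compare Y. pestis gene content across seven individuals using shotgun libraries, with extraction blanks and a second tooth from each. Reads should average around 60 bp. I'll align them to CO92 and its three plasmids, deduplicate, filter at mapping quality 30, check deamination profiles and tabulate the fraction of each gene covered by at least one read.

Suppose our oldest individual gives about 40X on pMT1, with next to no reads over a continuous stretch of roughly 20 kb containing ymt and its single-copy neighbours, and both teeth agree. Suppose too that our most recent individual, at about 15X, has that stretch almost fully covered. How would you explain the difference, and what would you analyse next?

Shotgun sequencing samples fragments from across a plasmid, so single-copy regions should have broadly similar depth, with some variation from base composition. At 40X with 60 bp reads, a 20 kb stretch should collect roughly 13,000 reads. Getting almost none is far beyond sampling noise, and degradation would not remove the same continuous block from two teeth.

Could the mapping filter be hiding it? Quality 30 does discard short reads in repeats, so I would expect gaps of a kilobase or two at insertion sequences. But ymt and its neighbours are single-copy, and your recent individual covers them through the same pipeline at less than half the depth. The region is clearly mappable.

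So I would read this as a real difference: the older strain carried pMT1 without that segment. Given the ages, the simplest explanation is that it represents a lineage that had not acquired ymt, although a deletion would leave the same gap. Since ymt supports survival in the flea gut, that strain was probably less suited to classical flea transmission.

Next I would build a chromosomal SNP tree, rooted on Y. pseudotuberculosis, and mark the segment's presence in all seven individuals against their dates. Absence confined to basal branches would favour later acquisition, while absence nested among carriers would indicate loss. Then I would inspect the boundaries for mobile elements and junction reads, and check whether the other known flea-adaptation loci are also ancestral.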